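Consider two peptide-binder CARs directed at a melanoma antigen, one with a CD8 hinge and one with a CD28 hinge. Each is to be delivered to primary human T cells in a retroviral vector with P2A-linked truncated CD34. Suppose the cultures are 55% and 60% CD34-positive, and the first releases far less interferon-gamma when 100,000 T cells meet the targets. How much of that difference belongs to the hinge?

Most people would first divide each response by the number of CD34-positive cells. To see what that leaves, write the background-subtracted release as R = N × f × r. Here N is the number of cells plated, f is the transduced fraction, and r is the release per transduced cell.

CD34 supplies f, so division gives r. But r depends on both the receptor's design and its amount per transduced cell. Assigning the difference to design therefore requires comparable amounts, which nothing so far has measured.

A shared transcript does not guarantee them. In this system, one CD8-hinge CAR is poorly expressed alongside well-stained P2A-linked CD34, yet functions without the cassette.

The amount thus needs its own measurement. Blot both exact constructs for CD3ζ beside untransduced cells, and find the CAR above native CD3ζ. Its band reflects protein loaded, f, and CAR per transduced cell, so equal loading and similar f isolate the last quantity.

With comparable bands, compare R/(N × f). With one missing or much weaker, remove the cassette from both constructs and compare the hinges in that format.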